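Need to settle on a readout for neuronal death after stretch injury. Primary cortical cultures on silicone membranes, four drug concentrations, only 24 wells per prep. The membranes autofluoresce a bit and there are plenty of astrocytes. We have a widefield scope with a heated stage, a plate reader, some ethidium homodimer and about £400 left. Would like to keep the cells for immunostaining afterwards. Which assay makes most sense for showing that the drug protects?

I'd count surviving neurons by NeuN and MAP2 immunostaining at 24 hours, backed up by LDH release from the same wells. The counts tell you that neurons specifically were protected, while LDH uses only medium and avoids the autofluorescence. Alone, neither LDH nor ethidium distinguishes neurons from astrocytes.

- Run sham, injured vehicle and four drug concentrations with four wells each, across at least three independent preps. Treat the prep as your replicate.
- Take about 50 µL of medium before injury and at 24 hours for LDH. Include medium blanks with and without drug, and lyse sister cultures on plastic as a positive control.
- Fix in 4% paraformaldehyde for 15 minutes. Use red or far-red secondaries, where background is usually lower, and check a bare membrane first.
- Count NeuN-positive cells with healthy nuclei in five or six preset fields per well, blinded. Report neurons per area, since dead cells detach. MAP2 helps because injury can weaken NeuN staining in living neurons.

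Buy the antibodies first, then a small LDH kit if the money stretches.

Live ethidium imaging is better if you need the timing of death, but stretch briefly makes surviving neurons permeable, so add it at least an hour afterwards. Image before fixing, as the dye can redistribute.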